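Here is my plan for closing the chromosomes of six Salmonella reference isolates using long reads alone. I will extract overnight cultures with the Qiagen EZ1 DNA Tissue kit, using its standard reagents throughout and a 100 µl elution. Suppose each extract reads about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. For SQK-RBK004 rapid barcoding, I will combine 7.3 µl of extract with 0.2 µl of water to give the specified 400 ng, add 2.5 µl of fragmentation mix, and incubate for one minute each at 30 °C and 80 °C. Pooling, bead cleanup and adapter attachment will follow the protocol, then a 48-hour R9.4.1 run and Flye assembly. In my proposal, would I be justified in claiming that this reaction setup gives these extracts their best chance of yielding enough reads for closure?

Your arithmetic holds, since 7.3 µl at 55 ng/µl is about 400 ng, and Qubit measures double-stranded DNA with little interference from RNA. Length is also reassuring. Salmonella's ribosomal operons are around 5 to 6 kb, so fragments above 30 kb should leave plenty of spanning reads after tagmentation. Six chromosomes total roughly 29 Mb, and 1.5 Gb would cover them fiftyfold, well within a healthy flow cell's output.

But what else comes with that DNA? Nearly three quarters of your 10 µl reaction is untreated eluate. EZ1 extraction binds DNA to magnetic silica using chaotropic salts, and any salt or wash solution carried over will reach the transposase almost undiluted. Neither Qubit nor an A260/280 of 1.85 excludes this, because these contaminants can leave both readings looking normal. The specified 400 ng assumes clean DNA.

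If the transposase is inhibited, fewer molecules receive the barcoded ends to which sequencing adapters attach. The bead cleanup after pooling would remove the inhibitor too late, while retaining long, untagged DNA. You could then load an apparently ample library, see poor pore occupancy, and finish with too little coverage for some isolates. Running for 48 hours would only partly compensate.

I cannot tell from these measurements whether inhibition will occur, and the untreated extracts may well close. Cleaning also loses some DNA and can shear it, so it is not automatically better. However, you have about 5.5 µg of each extract and twelve barcodes for six isolates, which makes a direct comparison cheap.

I would therefore leave “best chance” out of the proposal. Gently bead-clean part of each extract before tagmentation, elute in 10 mM Tris, and barcode 400 ng of it alongside your untreated version on the same run. Compare the yield in long reads within each pair, then combine both sets for assembly. You can justifiably say that closure is likely and that the better preparation will be determined by that comparison.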